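In a fission yeast reporter where single-strand annealing (SSA) of an induced break deletes one marker and rebuilds another, colonies of a chromatin-remodeler mutant can carry the SSA product yet fail to grow on the selective replica. Expect most or all of this mutant's double-negative colonies to carry it. Scoring them as end joining undercounts SSA and suggests a false pathway switch. Your best bet in a similar mutant is SSA, but sequence before assigning a pathway.

The cause is unknown. Slow repair or silencing of the rebuilt marker is possible, but so are generally slow growth and mixed colonies.

This holds for Schizosaccharomyces pombe fft3Δ with an HO-cut reporter that loses his3+ and rebuilds LEU2, even with seven days of colony growth and two days on replicas at 30°C. Check before relying on plate scores in wild type, other mutants, other reporters or other yeasts. Plate scoring remains right wherever junctions match phenotypes.

1. Record double negatives as unassigned. Recover 10–20 per strain from the nonselective plate and streak them to single colonies.

2. Amplify and sequence the rebuilt marker and the cut site alongside parental and marker-positive controls. A rebuilt marker with the intervening DNA lost indicates SSA. Assign end joining only when you see its junction, and leave failed amplifications unassigned.

3. Let f be the fraction of tested double negatives carrying the SSA product. Provided the clones are representative, the corrected SSA count is colonies scored as SSA + (f × double negatives). Correct for uninduced background and report a binomial interval for f.

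4. If you need to understand the growth failure, first try restreaking confirmed SSA clones with and without selection and incubating longer. This may not restore growth, so check the full marker sequence and its expression in clones that stay negative.

5. Measure cutting over 0–5 hours by qPCR across the break site relative to an uncut locus. Expect roughly half the wild-type cutting in this mutant by five hours.

6. Measure repair timing in DNA. A workable method is a qPCR time course across the rebuilt junction, normalized to each strain's 24-hour value. Expect late product in this mutant even after normalization. Read it alongside the cutting curves, because this normalization corrects for the amount of cutting but not its timing, so slower cutting could contribute to the delay.

7. Report survival, timing and junction type separately. This mutant survives break induction less well than wild type, but neither lower survival nor late product implies more end joining.

By default, sequence the double negatives and count every clone with the SSA junction as SSA, whatever the replica shows.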